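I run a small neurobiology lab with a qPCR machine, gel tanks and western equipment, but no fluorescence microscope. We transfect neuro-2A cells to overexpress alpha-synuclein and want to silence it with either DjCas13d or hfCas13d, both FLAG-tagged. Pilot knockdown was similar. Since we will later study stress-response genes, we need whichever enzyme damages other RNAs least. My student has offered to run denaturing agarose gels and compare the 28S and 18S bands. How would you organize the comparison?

Use the qPCR machine to follow a reporter mRNA that neither enzyme is aimed at. The gels cannot settle this. Both enzymes may leave the ribosomal bands intact even while DjCas13d changes hundreds of genes. When fragments do appear, they can come from the cleaner hfCas13d, possibly because CasRx derivatives favor that substrate. No gel result should rule an enzyme in or out.

1. Clone the enzymes into one backbone with a separate mCherry cassette. You will measure its transcript, so no microscope is needed.
2. Prepare synuclein and non-targeting guides, keeping the spacers matched and giving each ortholog its native direct repeat.
3. Cotransfect the synuclein plasmid with each enzyme and guide pairing in four replicates. Seed extra wells for protein.
4. Extract RNA at 48 hours and treat it with DNase. Assay mCherry and synuclein from equal RNA inputs, including controls without reverse transcriptase to confirm that plasmid background is negligible. Housekeeping mRNAs can be cleaved too, so check their stability before normalizing to them.
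5. Calculate mCherry retention for each enzyme. With efficient primers, this is 2 raised to the power of (non-targeting Ct minus targeting Ct). A one-cycle delay means that about half remains.
6. Provided synuclein falls comparably, select the enzyme whose retention is closest to one. Test the enzyme-by-guide interaction in a two-way ANOVA on the Ct values.
7. Probe FLAG in the non-targeting lysates. If the more damaging enzyme has the weaker band, your ranking stands. If not, replace some of its plasmid with filler and repeat. Use this blot only to check dose, since Cas13 self-depletion is an unreliable measure of damage.

Agreement between reporters and sequencing rests on a few overexpressed targets. Because your later work depends on undisturbed gene expression, consider sending triplicates for RNA-seq. Count both increases and decreases of at least 1.4-fold, at adjusted p below 0.1, relative to each enzyme's own control.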